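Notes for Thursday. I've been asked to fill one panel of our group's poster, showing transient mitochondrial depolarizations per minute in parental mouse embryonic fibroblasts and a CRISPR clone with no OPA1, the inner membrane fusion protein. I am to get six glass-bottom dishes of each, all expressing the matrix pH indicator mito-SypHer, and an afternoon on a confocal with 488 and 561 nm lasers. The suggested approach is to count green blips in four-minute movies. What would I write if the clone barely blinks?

I could only write that it has few visible pH flashes. In this very cell type, OPA1 knockout wipes out most detectable flashes while the mitochondria go on depolarizing at close to their normal pace. My bar could sit near zero with the real rate unchanged. Since labs don't all agree, I need to see what our clone does.

So I need a voltage readout in the same movies. I'll load 20 nM TMRM, hold the stage at 37°C, and use both lasers at a frame per second.

The order of scoring matters most. If I start from green blips, I'll never find the events that lack one. I'll therefore mark sudden, recovering losses in TMRM first, trying a threshold based on baseline noise and throwing out focus jumps. Once I have a few dozen per line, I'll look for a SypHer rise in the same spot, allowing one frame between onsets.

The panel will get two plots, one of TMRM events per cell per minute and one of the percentage that came with a flash.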